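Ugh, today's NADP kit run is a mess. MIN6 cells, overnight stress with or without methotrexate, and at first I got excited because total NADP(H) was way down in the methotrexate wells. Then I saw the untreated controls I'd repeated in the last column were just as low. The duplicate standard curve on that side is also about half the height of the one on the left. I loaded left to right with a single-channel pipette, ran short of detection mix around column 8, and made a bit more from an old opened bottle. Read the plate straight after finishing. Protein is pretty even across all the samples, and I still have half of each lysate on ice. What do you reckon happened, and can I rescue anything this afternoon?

The replacement detection mix is almost certainly weak, since controls and standards both dropped. Staggered reaction starts probably contributed. This plate doesn't establish a methotrexate effect, but your lysates should be usable.

1. If the assay is unstopped and still developing, reread it now. A narrowing gap suggests timing, while a persistently slower rise on the right implicates the reagent.
2. Test fresh mix with a few standards, then make one batch with 20% extra.
3. Rerun today in duplicate, interleaving treatments and standards. Add mix by multichannel or at timed intervals, and incubate fully or compare linear slopes.

If you lack good reagent, snap-freeze aliquots at −80°C, as NADPH degrades on ice. Meanwhile, fitting each side to its own curve gives provisional numbers, provided those wells shared the same mix.

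If a drop survives the rerun, overnight methotrexate may be inhibiting NAD kinase, which makes NADP+. Next time, include wells given methotrexate for only the final hour of stress to test folate cycling.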